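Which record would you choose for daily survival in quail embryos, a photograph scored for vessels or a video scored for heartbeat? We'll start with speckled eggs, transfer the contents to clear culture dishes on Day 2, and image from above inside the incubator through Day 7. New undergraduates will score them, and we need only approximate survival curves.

Chilling needn't affect the choice, since imaging happens inside the incubator. You are asking beginners to find fine structures in pictures, which can give false negatives when something obscures the view. In intact spotted eggs, markings probably hide vessels and make living embryos look dead. That is why ibis candling photographs are better judged by the sharpness of the air-cell border.

For that error to arise, though, the shell must lie between embryo and camera. Yours will be gone before scoring begins, leaving the vessels exposed on the yolk.

Take the photographs, which are quicker to score and sufficient for your curves. Count a red, expanding vascular network as alive, and one that has stopped growing and collapsed or drained as dead.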